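HIV antibodies delivered to macaques by gene therapy often vanish within weeks, rejected by the immune system. Yet a part-mouse antibody can last for months. Forecasts based on the HIV antibodies can be too gloomy, possibly because those are exceptionally mutated.

In membrane simulations, a box sized for a coarse model can be too small for measuring stiffness in an atomic one, whose two layers undulate together only at longer wavelengths. Each forecast inherits a peculiarity of its source.

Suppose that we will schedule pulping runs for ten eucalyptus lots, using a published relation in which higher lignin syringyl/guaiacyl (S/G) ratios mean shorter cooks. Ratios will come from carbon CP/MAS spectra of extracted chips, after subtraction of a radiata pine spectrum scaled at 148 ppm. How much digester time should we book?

This plan also exports a reference beyond its class, inviting error toward the source.

| Source | Target | Inherited assumption |
|---|---|---|
| HIV antibodies | Part-mouse antibody | Rejection rate |
| Coarse model | Atomic model | Coupling distance |
| Pine | Eucalyptus | G signal shape |

If eucalyptus reads too low in S, we will overbook and overcook.

In poplar, subtraction can halve S/G and compress its range despite ranking tolerably, probably because softwood's 153 ppm shoulder removes genuine S. Before booking, fit peaks at 153 ppm (S) and 148.5 and 146.5 ppm (G), with only amplitudes changing between lots, and divide the S area by the combined G area. Evidence across labs is mixed and eucalyptus may differ, so check a few lots by HSQC, then schedule from the checked ratios.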